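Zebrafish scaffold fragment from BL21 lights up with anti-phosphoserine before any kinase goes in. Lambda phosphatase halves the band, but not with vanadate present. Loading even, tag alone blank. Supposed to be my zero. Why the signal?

Some of your fragment is probably phosphorylated in E. coli. Loss with lambda, blocked by vanadate, indicates real phosphate. Host kinases can do this, or it could be autophosphorylation if the fragment includes a kinase domain.

The remaining half has two likely explanations:

- Digestion may be incomplete. Try more lambda with 1 mM MnCl2 for two hours at 30 °C, without phosphate or EDTA. Some sites can resist even then, so a surviving band may still be phosphate.
- The antibody may also bind unphosphorylated protein. Load less, dilute the antibody and block with BSA.

Intact mass or Phos-tag before and after lambda will help separate these and show how much is modified, which may be very little. For your zero, dephosphorylate the batch, repurify to remove lambda, check what remains, and split it with and without kinase. Normalise unsaturated signals to substrate and subtract the no-kinase value. If background persists, gamma-labelled ATP is better, as it reports only new phosphate.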